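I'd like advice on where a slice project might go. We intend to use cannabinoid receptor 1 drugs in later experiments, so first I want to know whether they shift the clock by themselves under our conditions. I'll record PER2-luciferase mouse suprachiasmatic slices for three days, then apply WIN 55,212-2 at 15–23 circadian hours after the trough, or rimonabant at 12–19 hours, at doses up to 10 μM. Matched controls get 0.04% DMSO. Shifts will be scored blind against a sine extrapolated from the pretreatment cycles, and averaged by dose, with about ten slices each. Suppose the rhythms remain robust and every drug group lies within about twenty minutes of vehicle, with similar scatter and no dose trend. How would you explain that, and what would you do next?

Your treatment windows span seven to eight hours, so I would first consider whether averaging could cancel delays at one phase against advances at another. If that were happening on a useful scale, individual treated slices would spread out in both directions, making the drug groups more variable than vehicle. A strong response confined to part of the window would likewise produce outliers. You have similar scatter, means within twenty minutes and no dose trend, so hidden shifts of consequence are unlikely. Plotting the existing shifts against treatment time will display this without further experiments.

The simplest explanation is that neither activating nor blocking CB1 appreciably resets the isolated clock at these phases. That is biologically reasonable. CB1 mainly adjusts presynaptic transmitter release, and it can modify inputs to the clock without moving the molecular oscillator itself. A slice has also lost its active retinal and other incoming pathways, and there may be little endocannabinoid tone relevant to phase for rimonabant to block.

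I would report no appreciable shift at up to 10 μM in the windows tested, giving confidence intervals for the differences from vehicle. Then proceed with the later experiments at those doses and times. A natural next step is to ask whether either drug modifies the shift produced by a resetting stimulus such as NMDA, using vehicle, drug alone, stimulus alone and the combination.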